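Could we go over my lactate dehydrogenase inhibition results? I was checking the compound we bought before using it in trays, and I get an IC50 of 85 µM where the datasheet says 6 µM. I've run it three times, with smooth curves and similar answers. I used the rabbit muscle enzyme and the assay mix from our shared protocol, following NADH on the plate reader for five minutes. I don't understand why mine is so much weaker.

Most likely your assay conditions differ from the supplier's, and both numbers are right. An IC50 depends on substrate concentration, and routine LDH mixes are usually close to saturating. For a competitive inhibitor, IC50 = Ki(1 + [S]/Km). Taking a pyruvate Km of roughly 0.15 mM, a compound with a Ki of 6 µM would read about 85 µM at 2 mM pyruvate. Competition with NADH can do the same, since the usual 150 to 200 µM is far above its Km.

The next possibility is that the datasheet describes a different enzyme or reaction. Rabbit muscle LDH is mostly LDHA, so check the original source for species, isoform, pH, reaction direction and any preincubation. Some inhibitors bind slowly and look weak when the reaction starts immediately.

You could also have less compound in solution than you think, particularly if all three runs used one stock. Check the molecular weight for the salt form, make a fresh stock, and look for precipitate after dilution into buffer.

One plate should separate most of these. Run your usual curve alongside one with pyruvate near 0.1 mM, one with NADH near 30 µM, one with a 20 minute preincubation of enzyme, NADH and compound, and one from fresh stock. Keep DMSO constant at 1% or less and start with pyruvate. Whichever change lowers the IC50 points to the cause. The low substrate curves will need less enzyme, and fluorescence helps at low NADH.

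Look at your existing raw traces too. If the uninhibited wells flatten within five minutes, fitting the whole trace inflates the IC50, so use only the initial linear part.

If nothing shifts it, reproduce the published conditions and get an LC-MS before contacting the supplier. Provided the compound is genuine, I'd go ahead with trays at 1 to 2 mM, solubility permitting. Leave out pyruvate, and include NADH unless the compound competes with it.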